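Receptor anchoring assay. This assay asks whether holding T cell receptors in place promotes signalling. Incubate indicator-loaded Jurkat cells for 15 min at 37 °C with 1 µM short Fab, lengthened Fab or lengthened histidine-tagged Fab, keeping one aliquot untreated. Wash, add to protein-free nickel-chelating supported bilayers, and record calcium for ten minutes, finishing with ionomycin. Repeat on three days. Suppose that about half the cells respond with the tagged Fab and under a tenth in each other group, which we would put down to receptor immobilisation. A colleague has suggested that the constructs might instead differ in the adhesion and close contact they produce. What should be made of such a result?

A protein-free bilayer offers a cell little to grip. The histidine tag binds its nickel lipids, so the tagged Fab tethers the cell through its receptors and draws the membranes together, while cells in the other three groups should attach only weakly. Such close contacts can exclude the bulky phosphatase CD45 and favour receptor phosphorylation. On a fluid bilayer the anchoring lipids also diffuse, so tethered receptors may be slowed without being fixed.

The colleague's objection therefore holds. The result would show that tethering receptors to the surface promotes calcium signalling, but it could not be attributed to immobilisation, because the only responding group is also the only one given a means of adhesion. Ionomycin confirms only that the cells can report calcium.

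To separate the explanations, give all groups independent adhesion, for example with histidine-tagged CD58, and compare the tagged Fab on fluid and gel-phase bilayers. Measure contact area, CD45 exclusion and receptor diffusion. Greater signalling with less mobile receptors, at matched contacts and exclusion, would support immobilisation.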